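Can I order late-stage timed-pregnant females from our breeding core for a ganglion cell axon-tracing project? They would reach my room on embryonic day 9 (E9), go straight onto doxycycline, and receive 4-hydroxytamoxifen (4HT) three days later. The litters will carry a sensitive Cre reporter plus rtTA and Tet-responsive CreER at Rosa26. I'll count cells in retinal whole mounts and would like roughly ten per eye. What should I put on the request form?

Ask for transfer on the plug date, or have the core start the doxycycline. An E9 start is too late for this genotype. Beyond about E5, you get few or no labeled ganglion cells, and neither a sensitive reporter nor a big 4HT dose rescues that.

A workable request is doxycycline from E2–E4, then a single intraperitoneal 4HT injection to the dam at E10–E12. Test 0.5–2 mg/mL in drinking water, 1.75 mg/g in food, or both. The window is approximate and the yield dose-dependent, with some combinations producing nothing. Order enough animals to allow for about one blank retina in three even when things work.

Make the first order a pilot with E0, E2–E4 and E9 starts. Keep the doxycycline concentration and the 4HT dose and day identical, and request doxycycline-only litters for each start. Exposure from conception produces some labeling without 4HT. If any controls show labeled cells, try less doxycycline or a later start within the window, checking that you retain enough cells.

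Place the full order once a regimen gives usable counts with unlabeled controls.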